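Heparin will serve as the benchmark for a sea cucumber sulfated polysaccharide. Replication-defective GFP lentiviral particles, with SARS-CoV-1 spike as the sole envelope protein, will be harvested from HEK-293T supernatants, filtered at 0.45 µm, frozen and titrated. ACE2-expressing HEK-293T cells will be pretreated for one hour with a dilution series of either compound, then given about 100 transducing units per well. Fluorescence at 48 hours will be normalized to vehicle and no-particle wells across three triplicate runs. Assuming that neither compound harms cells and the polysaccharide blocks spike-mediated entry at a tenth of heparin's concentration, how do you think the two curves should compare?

Spike is the only envelope protein here, which matters when asking whether nonspecific uptake could turn cells green. Cells can engulf particles without ACE2, but GFP expression requires membrane fusion and reverse transcription, and spike is the only fusogen supplied. GFP protein carried in with such a small inoculum should be negligible beside 48 hours of new expression. The signal should therefore report spike-mediated entry.

Both curves should fall sigmoidally from about 100% towards the no-particle baseline, with the sea cucumber polysaccharide shifted one log unit to the left and its IC50 about a tenth of heparin's. They will be roughly parallel if their slopes are similar, and the design should resolve that gap comfortably.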